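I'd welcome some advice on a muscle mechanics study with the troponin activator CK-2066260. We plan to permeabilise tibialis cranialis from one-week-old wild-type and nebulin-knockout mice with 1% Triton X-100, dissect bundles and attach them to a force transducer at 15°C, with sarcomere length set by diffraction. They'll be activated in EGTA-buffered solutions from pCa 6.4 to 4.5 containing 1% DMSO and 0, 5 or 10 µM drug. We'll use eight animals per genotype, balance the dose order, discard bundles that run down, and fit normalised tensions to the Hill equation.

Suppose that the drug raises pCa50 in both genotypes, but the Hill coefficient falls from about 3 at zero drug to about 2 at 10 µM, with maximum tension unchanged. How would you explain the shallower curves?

The natural reading is that the drug makes activation less dependent on cooperativity. CK-2066260 slows calcium release from fast skeletal troponin, so regulatory units stay on longer at low calcium. Normally, force there relies heavily on neighbouring units and attached cross-bridges helping one another to switch on, which makes the curve steep. With drug, more units activate without that help, so the foot of the curve rises most. At saturating calcium, troponin is already occupied and maximum tension stays the same.

Could the DMSO be responsible, given that it can affect contractile proteins? It would need to differ between doses or substantially alter the drug's action. It is at 1% throughout, including zero drug, and its effects at that level are small. Any offset is already in your baseline coefficient of 3, and balanced dose order guards against drift with exposure time.

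The drug explanation holds. It preferentially boosts force at low calcium, shifting the curve leftwards and lowering its apparent cooperativity, and it does not need nebulin to do so.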